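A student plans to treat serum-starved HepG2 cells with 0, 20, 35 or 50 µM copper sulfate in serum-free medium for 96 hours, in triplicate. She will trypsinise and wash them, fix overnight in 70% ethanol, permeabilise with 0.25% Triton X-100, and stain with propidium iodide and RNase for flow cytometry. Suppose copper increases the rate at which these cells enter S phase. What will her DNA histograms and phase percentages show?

Let's start with what propidium iodide reports. With RNA digested, it measures DNA per particle, so we see how cells are distributed among phases at harvest. Washing and fixation leave too little free copper to disturb staining appreciably. If copper did nothing, we would see the same starved profile at every dose, with a dominant G0/G1 peak and modest S and G2/M fractions.

Could toxicity mimic or hide faster entry? It would need to remove a sizeable share of cells from one phase selectively, or stall replication. HepG2 cells buffer copper well with metallothionein, so this is unlikely to dominate the series, although 50 µM without serum is the most vulnerable condition. Collecting floating cells and checking cell counts and sub-G1 material would expose it. HepG2 cells also clump, and two G1 cells resemble one G2 cell, so we gate singlets by pulse width.

Since starvation holds cells in G0/G1, faster exit should redistribute them visibly. We expect a smaller G0/G1 peak, more signal between the peaks and a higher S percentage, possibly with more G2/M, while the peak positions stay put. The histograms will reflect the increased entry, though they won't measure its rate.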